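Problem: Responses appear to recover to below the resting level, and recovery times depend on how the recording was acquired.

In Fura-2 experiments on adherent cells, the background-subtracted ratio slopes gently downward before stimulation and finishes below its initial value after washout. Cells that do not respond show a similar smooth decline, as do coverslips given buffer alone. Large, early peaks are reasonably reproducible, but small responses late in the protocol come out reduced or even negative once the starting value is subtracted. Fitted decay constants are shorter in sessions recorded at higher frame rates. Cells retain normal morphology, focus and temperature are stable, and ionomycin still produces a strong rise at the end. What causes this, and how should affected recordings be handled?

The likeliest cause is photobleaching of Fura-2. Ratioing does not fully cancel it, because the 340 and 380 signals can fade at different rates and the photoproducts can remain fluorescent without reporting calcium normally. The resulting drift swamps small, late responses and shortens fitted decays, more so at higher frame rates. A strong ionomycin response does not exclude it.

To confirm this, record in buffer alone and close the shutter for several minutes. Bleaching pauses in the dark, and its traces align better by cumulative exposure than by time. A continuing decline suggests dye leakage or incomplete de-esterification. Try 1 to 2.5 mM probenecid for the former, or a 30 minute rest after loading for the latter.

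For existing recordings, fit D(t) = a·exp(−bt) to the field-averaged ratio before the first stimulus. Leave out the final frames, where calcium may still be raised. Extrapolate, multiply each cell's ratio by D(0)/D(t), and only then subtract baselines and measure peaks and decays. Check that this flattens nonresponding cells and buffer-only recordings made with matching settings, and vary b within its uncertainty to see how far the results move.

Large, early peaks are generally usable, but correction cannot restore lost sensitivity and is unreliable with short or spontaneously active baselines. Repeat experiments that depend on absolute calcium, or on small, late responses or decay constants that fail these checks. Do not pool uncorrected kinetics across frame rates.

In future, cut the excitation severalfold, compensate with camera binning and shutter between frames. One ratio every two seconds or so is usually enough. Record a long baseline, ideally 50 frames or more, and keep the frame rate and illumination constant so that the extrapolation holds.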